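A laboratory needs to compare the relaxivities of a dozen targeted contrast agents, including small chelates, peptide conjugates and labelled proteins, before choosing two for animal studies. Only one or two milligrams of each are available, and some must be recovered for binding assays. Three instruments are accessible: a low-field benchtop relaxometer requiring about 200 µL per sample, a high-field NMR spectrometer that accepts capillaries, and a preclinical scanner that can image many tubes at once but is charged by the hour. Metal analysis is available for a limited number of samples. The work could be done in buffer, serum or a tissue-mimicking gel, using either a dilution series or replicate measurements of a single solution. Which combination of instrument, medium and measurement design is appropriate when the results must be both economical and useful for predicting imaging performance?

I'd screen all twelve on the benchtop relaxometer at 37 °C, in buffer and serum, then put the best three or four into one scanner session. The benchtop is cheap and nondestructive, but its ranking can mislead: labelled proteins and bound agents often excel at low field and lose much of that advantage at 7 T and above.

Make one stock per agent and spend the metal analyses on those, because powder weights are unreliable with salts and water present. Prepare a blank and three concentrations, around 0.05, 0.1 and 0.2 mM metal. At 200 µL each, that takes only 70 nmol per medium, or 0.14 mg of a 2 kDa conjugate. A short series exposes preparation errors, whereas rereading one solution only measures instrument precision. For scarce proteins, use one tube and dilute it successively by weight.

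Some peptide conjugates self-associate, which slows tumbling and can inflate the slope even when a short series looks linear. Before shortlisting one, dilute a recoverable buffer sample stepwise from about 2 to 0.02 mM, as material and solubility allow, replicating the blank and lowest point. Divide each blank-subtracted rate by its concentration. Quote a single relaxivity if these values agree, and otherwise rank on the reliable value nearest the expected tissue concentration.

Measure T1 by inversion recovery and T2 by CPMG, with gadoterate as a control. Recover the buffer samples for binding assays and treat the serum samples as spent. Use one serum batch, ideally from the study species, and keep its proportion constant. A marked rise in serum suggests protein binding, which may prolong circulation and raise background. Where the target is available, add a measurement with it in excess, since bound relaxivity matters most for targeted contrast.

For the scanner, bring the finalists' serum tubes and blanks in a warmed holder, and allow one to two hours for T1 and T2 maps plus the intended animal sequence. Include the best small agent even if proteins dominated the screen. Skip gel unless the target needs immobilising, as it prevents recovery and mimics little of the relevant biology.

The NMR spectrometer is the better screen if its field is close to the scanner's or 200 µL is unaffordable. Use capillaries to limit radiation damping and keep any D2O outside the sample.

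Choose the final two on relaxivity at the imaging field together with affinity, stability and expected clearance.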